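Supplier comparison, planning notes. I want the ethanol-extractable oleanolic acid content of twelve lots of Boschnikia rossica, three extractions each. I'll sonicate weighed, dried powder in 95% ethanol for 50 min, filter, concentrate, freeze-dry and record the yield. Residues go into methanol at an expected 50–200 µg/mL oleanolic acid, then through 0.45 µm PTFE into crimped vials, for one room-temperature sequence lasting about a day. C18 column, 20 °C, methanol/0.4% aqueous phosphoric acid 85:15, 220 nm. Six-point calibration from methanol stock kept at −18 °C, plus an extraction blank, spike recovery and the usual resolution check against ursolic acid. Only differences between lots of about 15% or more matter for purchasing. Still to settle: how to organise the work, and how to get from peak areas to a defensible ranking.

I have 36 extracts, and the last will wait about a day for injection, so I first wonder whether its concentration could change. Oleanolic acid is a robust triterpene with no readily hydrolysed group, and its hindered carboxyl will not esterify appreciably in room-temperature methanol. At 50–200 µg/mL it is well below its solubility, and crimped vials limit evaporation. Losses approaching 15% are implausible, so I see no need to chill or split the sequence.

Overlap with ursolic acid could matter more, because 220 nm does not distinguish the two and their ratio may vary between lots. The planned resolution check covers that, though. With resolution of about 1.5 or better, residual overlap should be far too small to affect purchasing.

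I would go ahead, extracting in three batches that each contain one portion of every lot, then injecting in random order with a mid-range standard every ten or so injections. I would convert area to concentration using the calibration line, multiply by the methanol volume and any dilution, and scale by total residue mass over the residue mass dissolved. Dividing those micrograms by grams of dry powder, and by 1,000, gives mg/g of herb, which is the basis for ranking because extract yields may differ. I would report spike recovery alongside each lot's mean and confidence interval, then group lots into tiers, separating them where the gap is at least about 15% and exceeds the uncertainty from the pooled extraction scatter. If that scatter is a few percent, triplicates should resolve such gaps comfortably.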